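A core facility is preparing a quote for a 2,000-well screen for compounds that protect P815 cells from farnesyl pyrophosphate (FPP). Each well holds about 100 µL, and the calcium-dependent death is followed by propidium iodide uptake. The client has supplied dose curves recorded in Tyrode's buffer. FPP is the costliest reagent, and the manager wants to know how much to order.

1. Why might those curves inflate the order?

Tyrode's contains calcium, which can precipitate FPP. That probably explains why it takes 30–60 µg/mL, or 6–12 mg overall, merely to detect death.

2. Which procedure should be costed?

Give washed cells FPP in calcium-free saline, wait 10 minutes, then add CaCl₂ to 2 mM. Death should become detectable around 9–12 µg/mL.

3. How much should the manager buy?

Multiply the dose by 200 mL. At 12 µg/mL, that is 2.4 mg plus waste. Run a pilot first, since reliable screening may need up to 30 µg/mL.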